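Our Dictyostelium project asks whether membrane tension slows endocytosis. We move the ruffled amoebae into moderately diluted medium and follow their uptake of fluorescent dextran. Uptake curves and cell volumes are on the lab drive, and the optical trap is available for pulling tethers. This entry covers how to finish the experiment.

1. Compare the fractional area demand, (V/V₀)^(2/3) − 1, with the spare surface. If folds easily cover it, predict unchanged tension, because unfolding can take little extra force.
2. Pull tethers from the same amoebae before and after dilution, since volume cannot report tension. Include an isotonic exchange to control for handling.
3. Collect enough pairs to resolve the smallest meaningful rise, because nonsignificance alone excludes nothing.
4. Credit slower uptake to tension only if force changed, as dilution also alters shape and solute concentrations.
5. Verify each strain, because this expectation comes from neutrophil-like cells and reports conflict.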